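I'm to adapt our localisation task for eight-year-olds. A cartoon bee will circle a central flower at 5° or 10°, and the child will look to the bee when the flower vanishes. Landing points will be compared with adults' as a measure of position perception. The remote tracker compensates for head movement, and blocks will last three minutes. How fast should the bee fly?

Fidgeting is the obvious worry, but the tracker allows for that.

What concerns me more is inferring perception from an action. An action may become inaccurate at speeds that are easy to watch, and then a group difference in acting looks like one in seeing.

Adult saccades land inside a circular path well below the attentional limit of about 2 revolutions per second, and the cause is uncertain. I suspect children's do too, but can't say by how much. If theirs fall shorter, I could wrongly report immature position perception.

I'll therefore choose speed by gain, amplitude over radius. Adults keep about 0.85 at 20°/s, and linear speed seems to be what counts, so I'll start from 0.64 rev/s at 5° and 0.32 at 10°. I'll pilot both ages with a still bee and at 10, 20 and 30°/s, keeping short saccades. Whichever group drops to 0.85 first will set the ceiling for both.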